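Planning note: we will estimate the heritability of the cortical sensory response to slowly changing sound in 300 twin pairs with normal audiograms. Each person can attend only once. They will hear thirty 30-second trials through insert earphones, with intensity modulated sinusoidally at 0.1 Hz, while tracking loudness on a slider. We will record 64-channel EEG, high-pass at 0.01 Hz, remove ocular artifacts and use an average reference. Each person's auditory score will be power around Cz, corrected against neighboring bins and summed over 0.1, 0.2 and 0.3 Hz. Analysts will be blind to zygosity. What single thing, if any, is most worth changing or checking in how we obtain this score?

Your score will count anything near Cz that repeats with the ten-second sound cycle, so what matters is which other signals share that rhythm. Sweat and electrode drift are large at these frequencies, but mostly unrelated to stimulus timing, so they should chiefly add noise after the neighboring-bin correction. Your 0.01 Hz high-pass is a decade below the fundamental and should attenuate it very little. Insert earphones keep electrical pickup small, and that pickup lies mainly at audio frequencies. Ocular correction and average referencing can alter amplitudes, but with 64 channels and a uniform pipeline they are unlikely to dominate.

The slider is harder to dismiss. Besides maintaining attention, it makes each person plan, execute and feel a hand movement at precisely 0.1 Hz. Slow movement-related potentials are prominent around Cz, which lies near the supplementary motor and sensorimotor areas. Speed and reversals peak twice per cycle, contributing at 0.2 Hz, and uneven tracking can add 0.3 Hz. Neighboring-bin correction preserves these peaks, and ocular cleaning does not target them.

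Tracking style and motor physiology may themselves be heritable, so identical twins could have more similar scores for reasons unrelated to hearing. Blinding cannot prevent that. Nor could you reliably regress out the slider trace afterward, because it follows the sound envelope so closely that you would remove the auditory response with it. With only one visit, the separation has to be built into the recording.

The main risk is therefore that you would report the heritability of a mixed auditory and motor signal as sensory. Take the slider out of the thirty scored trials and have participants listen with their hands still and eyes on a fixation point. If you need the loudness tracking, collect it in a short separate block afterward.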